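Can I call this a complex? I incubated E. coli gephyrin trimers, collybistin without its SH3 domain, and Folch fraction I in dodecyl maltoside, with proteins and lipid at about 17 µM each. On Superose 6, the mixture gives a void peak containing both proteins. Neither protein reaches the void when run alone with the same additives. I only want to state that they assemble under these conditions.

Yes, you can. Gephyrin trimers cause trouble when they are mixed with SH3-lacking collybistin in lipid-free buffer. The proteins then elute apart, and you need either the higher-oligomer gephyrin fraction or brain lipids to see assembly. Folch fraction I is brain lipid extract, so your mixture already meets that requirement. Your controls also show that the additives alone do not send either protein into the void. Report the co-elution as complex formation and list the full mixture, without assigning a mass or stoichiometry to the peak.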